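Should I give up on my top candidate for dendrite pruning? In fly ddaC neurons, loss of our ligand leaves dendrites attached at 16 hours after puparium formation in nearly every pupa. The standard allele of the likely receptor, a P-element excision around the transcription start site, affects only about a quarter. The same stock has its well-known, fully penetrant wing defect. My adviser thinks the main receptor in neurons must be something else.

Keep the candidate until you have seen what happens without any of its protein. An excision around the start site may leave the reading frame intact, and weak or alternative transcription could supply enough receptor for pruning. The wings may simply need more of it than the neurons do.

Map the breakpoints, then blot early pupal body walls beside wild type and a confirmed null, if one exists. Make sure the antibody can see the possible products. A blank lane may miss protein in a few neurons, and qPCR cannot establish protein loss.

If doubt remains, delete the coding region and verify that the protein is gone. Image the deletion, the excision, the ligand null and wild type in one experiment, recording both the fraction of neurons affected and the dendrite length remaining. Check with a second marker and a rescue construct.

If the deletion is as severe as ligand loss, your reason for seeking another receptor disappears. If it stays milder, test other candidates, using the deletion in any double mutants.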